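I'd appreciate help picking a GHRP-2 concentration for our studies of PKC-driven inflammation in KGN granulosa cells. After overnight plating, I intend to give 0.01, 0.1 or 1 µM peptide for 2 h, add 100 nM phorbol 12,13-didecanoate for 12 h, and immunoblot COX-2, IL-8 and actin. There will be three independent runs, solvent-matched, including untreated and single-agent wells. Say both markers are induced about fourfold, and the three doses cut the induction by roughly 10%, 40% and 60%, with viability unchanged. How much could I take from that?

A fourfold induction cut by 10%, 40% and 60% leaves signals of about 3.7, 2.8 and 2.2 times baseline. The first change is within ordinary immunoblot variation. The other two are falls of 30% and 45% in band intensity, which should be measurable. Unchanged viability and the peptide-only wells address toxicity and effects on basal expression.

One question is whether the phorbol ester acts through something other than PKC, since proteins such as RasGRPs also bind these compounds. To change the interpretation, those routes would have to carry most of the induction. That is unlikely with 100 nM of a potent PKC activator and two well-established downstream responses. A PKC inhibitor or the inactive 4α isomer could support a later mechanistic claim, but neither is needed to choose a dose.

Another is that IL-8 is secreted, so a weaker lysate band could reflect faster release. However, COX-2 stays in the cell and falls in parallel, making reduced production or increased turnover of both markers the simpler explanation.

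The results would support a concentration-dependent, partial suppression of PKC-driven COX-2 and IL-8 induction by GHRP-2 in KGN cells. The sensible working concentration is 1 µM, which gives the largest tested effect without loss of viability, with 0.1 µM as a useful intermediate dose. Three concentrations would not establish a plateau or a precise IC50, and the experiment would not identify the receptor or the step inhibited, but it is sufficient for selecting the dose.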